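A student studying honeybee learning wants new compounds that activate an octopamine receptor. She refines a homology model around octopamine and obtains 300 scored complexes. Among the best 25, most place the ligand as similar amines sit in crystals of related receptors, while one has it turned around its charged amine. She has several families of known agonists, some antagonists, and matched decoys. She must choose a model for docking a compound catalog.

Screening uses a pocket with its ligand removed, so that ligand's pose does not reliably predict performance.

**1. Should she discard the turned pose?**

No. Its pocket may fit agonist families that the others exclude. Conventional poses can even yield worse screeners than the unrefined structure.

**2. How should she choose?**

She should fingerprint the 25 complexes by residue and interaction type, then cluster hierarchically using Jaccard distance, 1 − (shared interactions / interactions in either), starting at 0.6. She takes the best scorer from every cluster, even one with a single member. After reserving some agonists, she docks her remaining compounds into these and the starting model, keeping the best of three runs. She chooses by early recovery of each agonist family against decoys, and separately against antagonists.

**3. What would a win for the turned pose establish?**

It would show that the pocket ranks these compounds well, without proving that octopamine binds that way. Evidence from a few receptors may not transfer to bees, so she should confirm with the reserved agonists.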